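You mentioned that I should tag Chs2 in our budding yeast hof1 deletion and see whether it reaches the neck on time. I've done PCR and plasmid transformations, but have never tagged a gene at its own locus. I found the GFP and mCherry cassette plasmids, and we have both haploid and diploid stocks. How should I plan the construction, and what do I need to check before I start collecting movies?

I'd put GFP on the C terminus of Chs2 in a diploid heterozygous for the hof1 deletion, then sporulate and dissect. That gives you mutant and wild-type sisters with the same tagged allele, and limits the suppressors that hof1 haploids can accumulate. If your diploid isn't heterozygous, tag a wild-type haploid and cross it to the mutant.

- Choose a cassette marker different from the one replacing HOF1.
- Design the forward primer with the last 40 to 50 bases before the CHS2 stop codon, omitting the stop, followed by the cassette annealing sequence in frame. The reverse primer needs similar homology just downstream, as the reverse complement.
- Transform about 1 to 2 µg of PCR product by the lithium acetate method. For drug selection, allow three to four hours of recovery in YPD.
- Restreak about eight colonies, check both junctions by PCR, and sequence across the fusion. Keep two independent clones.

You also need a clock that doesn't depend on the neck. I'd use mCherry-Tub1 and time arrival from spindle breakdown. Spc42-mCherry is easy to make with your cassette and gives anaphase onset instead. Myo1-mCherry is useful for following constriction, but the hof1 deletion can affect the ring itself.

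Before collecting movies, confirm the genotypes and check that tagged cells grow and separate like their untagged counterparts, in both backgrounds. Chains or broad necks caused by the tag suggest impaired function, in which case try a longer linker. In wild type, Chs2 should reach the neck around spindle breakdown, constrict with the ring and disappear within about ten minutes, so only a few cells will show it in a snapshot.

Grow and image at 25°C, since hof1 deletions are temperature sensitive, using log-phase cells in synthetic medium on concanavalin A. Start with five to seven planes every minute, check that illuminated wild-type cells keep dividing, and aim for 30 divisions per strain across three days. Allow about three weeks for construction.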